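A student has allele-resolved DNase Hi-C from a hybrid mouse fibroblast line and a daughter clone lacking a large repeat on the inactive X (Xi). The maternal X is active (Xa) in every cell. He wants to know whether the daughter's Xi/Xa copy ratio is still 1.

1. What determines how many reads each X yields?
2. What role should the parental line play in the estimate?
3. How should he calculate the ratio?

1. Hi-C counts depend on contact recovery as well as copy number, and pairs within a chromosome inflate the Xi's share.

2. It should not serve as the correction. Structural editing can increase the inflation, so dividing by the parent may leave an apparent gain.

3. He should use only interchromosomal pairs, excluding Xi–Xa pairs, and assign each end by its own variants. He then divides paternal/maternal counts on the X by paternal/maternal counts pooled across balanced autosomes. Because supporting evidence is limited, he should verify the answer with genomic DNA.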